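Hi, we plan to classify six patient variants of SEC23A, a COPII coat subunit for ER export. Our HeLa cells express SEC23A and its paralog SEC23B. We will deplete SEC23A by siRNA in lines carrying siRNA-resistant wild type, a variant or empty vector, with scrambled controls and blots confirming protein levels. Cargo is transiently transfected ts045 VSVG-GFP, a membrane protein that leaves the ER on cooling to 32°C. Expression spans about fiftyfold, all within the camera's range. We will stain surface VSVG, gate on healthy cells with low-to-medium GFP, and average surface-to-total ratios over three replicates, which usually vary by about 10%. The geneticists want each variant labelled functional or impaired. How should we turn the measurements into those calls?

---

A variant can be called functional only if cells lacking SEC23A perform measurably worse than cells rescued with wild type. The question is whether the proposed measurement will contain that gap.

Poor knockdown or unstable variant protein could mislead, but the blots address both. Off-target siRNA effects are covered by the resistant wild-type rescue. Replicate variation of about 10% is tolerable provided the gap is large.

SEC23B is harder to dismiss. It remains in every cell and can do much the same job, so it may export a modest cargo load at nearly normal speed. Losing SEC23A would then reduce maximum capacity, which becomes apparent only when a large synchronised wave of VSVG competes for coats. The low-to-medium gate would keep the cells best able to compensate and discard those most likely to reveal a defect. Even a dead variant could be labelled functional. This is a plausible risk, not a certainty.

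The usual reasons for excluding bright cells need weighing against it. Detector saturation does not apply, as the entire range fits the camera. Overload could lower the surface-to-total ratio by itself, but wild-type cells at the same expression provide the reference for that. Depleting SEC23B as well might widen the gap, but risks sick cells, whereas the fiftyfold expression range already supplies a load titration at no cost.

The analysis should therefore keep the health gate, drop the GFP ceiling and compare ratios within matched bins of total GFP. Using only the controls, it should first identify the bins where empty vector falls well below wild-type rescue in every replicate, ideally by 30% or more, while rescue resembles scrambled cells. Those bins are then fixed and each variant is scaled from zero for empty vector to one for wild type.

Variants whose replicate-based intervals lie near wild type and exclude substantial loss are functional for VSVG export, and those clearly below wild type are impaired. Anything ambiguous stays unresolved, and if no bin separates the controls, the geneticists should receive no calls from this assay.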